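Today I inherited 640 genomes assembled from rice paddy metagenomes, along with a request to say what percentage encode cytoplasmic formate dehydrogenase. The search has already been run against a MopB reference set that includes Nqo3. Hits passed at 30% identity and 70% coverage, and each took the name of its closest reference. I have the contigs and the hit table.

My first thought was to inspect only the weak matches, but that won't do. Complex I's Nqo3/NuoG has the same fold and iron-sulfur domains, and its missing metal ligand hardly changes a score. It can land in the enzyme category despite having its own references. I need to check every hit.

I'll search the contigs and translate full genes, preserving selenocysteine codons that annotation may have read as stops. Then I'll align all candidates with characterized enzymes and NuoG, using a known structure to distinguish the metal-ligand column from the iron-sulfur cysteines. Sequences with Cys or Sec there stay, well-aligned ones without either go, and fragments or doubtful alignments remain unresolved. A tree and neighboring genes will test those calls, with adjacent complex I genes pointing to NuoG.

I'll divide the genomes with at least one retained sequence by 640, repeat with unresolved candidates included, and report the fraction of hits excluded. For now I only have an upper bound on detected carriers, and even an intact ligand won't prove activity.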